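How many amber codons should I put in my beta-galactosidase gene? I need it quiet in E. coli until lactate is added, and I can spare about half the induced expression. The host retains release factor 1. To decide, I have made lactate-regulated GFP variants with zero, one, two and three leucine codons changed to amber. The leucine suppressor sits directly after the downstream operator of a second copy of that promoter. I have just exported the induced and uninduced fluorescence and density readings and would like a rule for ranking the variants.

Most people would go straight to picking the variant with the lowest uninduced signal, but a dead suppressor also produces a beautifully low signal. Yours is transcribed with operator RNA on its 5′ end, which can destroy activity despite the cell's RNase P. Check whether the amber variants rise above background on induction. If they stay dark but glow with a constitutive suppressor, repair the tRNA cassette before ranking anything.

Retain the operator and follow it with a hammerhead ribozyme whose 5′ arm pairs with the start of the tRNA. Make the junction seamless, so cleavage releases the tRNA at its first nucleotide, and finish with a processable trailer and terminator. This repair rests on one promoter and one tRNA, while a native leader is still untried. Verify it against your current cassette and a noncleaving ribozyme, induced and uninduced.

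Now repeat the series, normalizing to density. Leak reduction is stop-free over variant without lactate, and retention is variant over stop-free with lactate. Carry forward the fewest stops that are quiet enough while retaining about half, and confirm the choice in beta-galactosidase.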